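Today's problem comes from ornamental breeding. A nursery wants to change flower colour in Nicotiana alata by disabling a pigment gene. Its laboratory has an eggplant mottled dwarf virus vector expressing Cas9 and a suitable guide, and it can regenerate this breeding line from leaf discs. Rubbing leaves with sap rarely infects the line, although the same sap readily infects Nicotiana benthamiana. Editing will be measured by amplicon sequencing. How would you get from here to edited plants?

Let the easily infected plant deliver the vector through a graft. Now, which partner goes on top? Many of you will choose the target, since a growing shoot is a phloem sink. Yet common tobacco gets roughly three times more editing as the rootstock, probably because it becomes more thoroughly infected there. The evidence is slim and your species is different, so build both orientations and let measured editing decide.

Work under insect-proof containment. For the rootstock arrangement, wedge a healthy N. benthamiana shoot into the decapitated ornamental, keeping some lower leaves and buds. In both arrangements, allow seven days of healing before inoculating the N. benthamiana partner. Sample young, symptomatic leaves of the ornamental, divide indel reads by total reads, and culture the most edited tissue.

Do not promise the nursery that same percentage of edited plants. Shoots seem to arise preferentially from uninfected cells, and in tobacco you lose about half. Leaves at 50% would therefore suggest one edited plant in four. Use that provisionally, and genotype your first shoots to check it.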